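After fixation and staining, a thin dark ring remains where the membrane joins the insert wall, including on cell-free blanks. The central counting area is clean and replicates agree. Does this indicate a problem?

No, this is a common and harmless staining artifact. Dye gets trapped in the narrow junction between the membrane and the wall, where rinses and swabs don't reach well. Its presence on cell-free blanks shows that you don't need cells to produce it, and with a clean center and agreeing replicates, you can trust your counts.

Keep your counting fields at consistent positions, about one field width clear of the edge. If you want tidier images, dip the inserts through several changes of water straight after staining, then run a moistened, fine-tipped swab gently around the inside edge before they dry.

The ring only matters if you switch to eluting the dye and reading absorbance, because it will add background. In that case, subtract identically processed cell-free blanks, or cut out the membrane inside the ring before extraction. For counting, carry on as you are.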